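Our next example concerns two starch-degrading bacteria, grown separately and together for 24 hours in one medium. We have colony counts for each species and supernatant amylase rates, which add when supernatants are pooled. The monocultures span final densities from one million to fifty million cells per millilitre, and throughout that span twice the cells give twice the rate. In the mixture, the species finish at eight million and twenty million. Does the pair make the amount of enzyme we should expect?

You probably want to multiply each species' activity per cell by its count in the mixture. Before we do, recall when that goes wrong. Accumulated enzyme can level off as a population gets denser. A species on such a plateau might lose half its cells and supply almost as much activity as before, and we would wrongly credit its neighbour with stimulating it. We would then need to read each contribution from a saturating curve measured in monoculture.

Now look at what we were given. Doubling the cells doubles the rate for both species, and both mixture counts lie inside the measured span, with the same medium and harvest time. Output per cell is constant wherever we need it.

So go ahead and multiply. Take the first species' rate per unit density times eight million, add the second's times twenty million, and subtract that total from the observed rate. Carry along the counting and assay errors. If the difference lies within that uncertainty, cell numbers are enough to explain the pair's activity.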